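Venom phospholipase is used to make lysophosphatidic acid by clipping one chain from a phospholipid. Some product can lose its phosphate too, probably to a contaminating enzyme. If that phosphate carries the radiolabel, the extra lipid goes unseen and purity is overstated.

Hydrochloric acid is used to unmask protected phenols. On very electron-rich brominated rings it can also remove bromine or substitute chlorine, probably because bromination reverses. In each case, a treatment chosen for one change makes another.

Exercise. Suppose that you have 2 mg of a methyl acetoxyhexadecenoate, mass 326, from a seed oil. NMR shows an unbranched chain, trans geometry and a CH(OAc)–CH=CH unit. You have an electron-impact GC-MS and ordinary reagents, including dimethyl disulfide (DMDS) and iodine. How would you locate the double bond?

Solution. Like the phosphate and the bromine, this acetate is a detachable piece exposed to a reagent aimed elsewhere. Expect less of the intended adduct, and new peaks that could be misread as additional lipids.

The particular outcome has to be learned. At room temperature, four days with DMDS and iodine gives roughly 60% allylic mono(methylthio) alkenes, as two positional isomers, and only 25% tris(methylthio) products. Free allylic alcohols mainly give the normal bis adduct, but acid hydrolysis destroys it, again leaving mostly thioethers.

Therefore allow four days and search at mass 314. Subtract 86 from each isomer's sulfur-bearing fragment to obtain the groups flanking the three-carbon unit. Then hydrogenate a fresh portion over Adams' catalyst and place the oxygen by alpha cleavage. The double bond joined the unit's other two carbons.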